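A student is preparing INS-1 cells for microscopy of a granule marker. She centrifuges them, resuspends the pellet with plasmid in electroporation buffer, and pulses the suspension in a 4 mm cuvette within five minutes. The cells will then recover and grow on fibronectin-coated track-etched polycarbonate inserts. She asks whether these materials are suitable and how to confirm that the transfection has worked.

Polycarbonate hinders delivery when freshly spun cells must seal against its pores to receive the pulse, and an alumina coating is valuable in that arrangement. Here the pulse is applied in a cuvette, to freely suspended cells. They meet the insert only afterwards, so no pore seal is involved and alumina has nothing to correct. The student should use her normal cuvette programme, transfer the cells promptly to warm medium and seed the inserts as planned. At 48 hours she should score fluorescence and count cells against untreated and pulse-only controls.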